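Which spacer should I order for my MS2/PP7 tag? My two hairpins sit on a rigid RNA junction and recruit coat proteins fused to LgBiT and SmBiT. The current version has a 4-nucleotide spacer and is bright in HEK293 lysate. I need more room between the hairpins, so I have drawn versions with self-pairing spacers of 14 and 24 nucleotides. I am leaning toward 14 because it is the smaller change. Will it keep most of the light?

Best answer: The 24 is the better bet, and the 14 may be nearly dark.

Lengthening a helix rotates one hairpin relative to the other. Each base pair contributes about 33 degrees and 0.28 nm, and a self-pairing spacer spends two nucleotides on each pair. Your 14 adds ten nucleotides, or five pairs, giving 165 degrees. That turns the luciferase halves away from each other. Your 24 adds ten pairs, giving 330 degrees and bringing them almost back into line, about 2.8 nm farther apart.

Multiplying nucleotides directly by 33 would credit the 14 with nearly a full turn and send you to the wrong construct. Poor orientation can abolish signal even with flexible protein linkers, whereas extra distance at a good angle should only dim it.

Fold both complete tags to confirm the pair counts. This picture comes from one scaffold family, so check it with a spacer series covering at least 20 added nucleotides, at matched RNA amounts. Look for a trough followed by a partial rebound.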